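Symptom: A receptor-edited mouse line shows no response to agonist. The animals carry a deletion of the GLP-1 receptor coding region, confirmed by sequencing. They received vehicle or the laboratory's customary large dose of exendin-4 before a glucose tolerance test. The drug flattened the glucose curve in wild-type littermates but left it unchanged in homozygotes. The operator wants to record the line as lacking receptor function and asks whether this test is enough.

Assessment: This is the expected result, and the single large dose suits the question.

Large doses mislead when a humanized or otherwise modified receptor is being declared normal. Excess agonist can drive a weakened receptor to a full response, so that claim needs a dose near the lowest that works in wild-type animals, paired with a higher one. Here the coding region is deleted, and the claim is complete loss of function. A strong stimulus gives any remaining function its best chance to appear. A smaller dose would add nothing.

Action: Finish the usual checks.

1. Match each animal to its genotyping record, and confirm that the groups were comparable in age, sex and fasting time.

2. Confirm that both genotypes received the same drug preparation on the same schedule. The littermates' response then shows that the material and procedure worked.

3. Calculate the area under the glucose curve for each animal, treating baselines the same way throughout.

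4. Compare drug with vehicle within each genotype. Knockouts can have altered glucose tolerance without treatment, so they need their own vehicle reference.

5. Test the genotype-by-treatment interaction, since significance in one group alone does not establish a difference. Check that the confidence interval for the drug effect in homozygotes is narrow enough to exclude a meaningful response.

6. If these checks hold, record the line as a functional null in this assay, stating the agonist, dose and route, and proceed with the planned work.

If an individual homozygote seems to respond, repeat its genotyping and review the injection record. If littermates fail to respond in a later run, prepare fresh drug and repeat that run before interpreting it.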